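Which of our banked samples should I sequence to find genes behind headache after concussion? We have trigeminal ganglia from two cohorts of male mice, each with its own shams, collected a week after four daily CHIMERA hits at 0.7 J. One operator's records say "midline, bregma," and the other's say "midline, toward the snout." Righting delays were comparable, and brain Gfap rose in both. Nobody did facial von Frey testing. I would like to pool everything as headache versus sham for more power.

Keep the cohorts separate, and sequence the bregma cohort with its shams first. A few millimeters can decide whether this injury produces periorbital allodynia. Expect it after bregma hits, but expect roughly sham thresholds after hits about 5 mm forward. Delayed righting and raised brain glial markers occur with either placement, so neither justifies a headache label. Pooling could dilute the signal you want.

Before making libraries, have both operators reproduce their positioning on cadavers with an inked piston. Run Egr1 qPCR on a little ganglion RNA, expecting a clearer rise after bregma impacts. Then test fresh sham, bregma and forward groups with one operator at equal energy, scoring grimace around day five and periorbital thresholds on day six. Estimate the threshold difference between sites with a confidence interval. Your archive cannot settle this, since it confounds site with operator and lacks behavior.

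Avoid calling the forward cohort pain-free. Support for the site effect is limited, and spontaneous pain or sensitivity on other days remains possible.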